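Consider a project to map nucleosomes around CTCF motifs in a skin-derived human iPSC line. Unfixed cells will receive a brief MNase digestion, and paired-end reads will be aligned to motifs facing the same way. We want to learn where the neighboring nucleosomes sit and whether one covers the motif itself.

First plot fragment length against distance from the motif. Length reflects protection, whatever provides it, and CTCF sites can yield central fragments around 122–137 bp, overlapping the customary 130–200 bp window. Given overlap, it follows that flanks need longer fragments, about 162–188 bp, and the center its own track. These sizes come only from averages in one iPSC line and its neural progenitors.

The higher cutoff could conceal fragile nucleosomes, and labs' findings conflict on factor versus nucleosome. Split if you see overlap, and name the center only after H3 ChIP and condition-matched CTCF ChIP.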